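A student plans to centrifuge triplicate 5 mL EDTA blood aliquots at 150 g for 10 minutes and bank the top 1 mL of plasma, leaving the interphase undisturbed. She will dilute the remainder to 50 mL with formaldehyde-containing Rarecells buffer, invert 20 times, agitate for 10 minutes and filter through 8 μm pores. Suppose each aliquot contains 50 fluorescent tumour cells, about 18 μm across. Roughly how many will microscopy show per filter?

She should see close to the full 50, roughly 40 to 50 cells per filter, with small differences among the triplicates from handling and counting.

The plasma step would lower the count only if tumour cells stayed in the top 1 mL or were broken by the spin. These cells are denser than plasma, and a rough settling estimate for an 18 μm cell at 150 g is a few tenths of a millimetre per second. They therefore clear the top centimetre or so within about a minute, and by ten minutes have collected around the interphase with the white cells. Five millilitres of blood contains roughly 2.5 to 3 mL of plasma, and even this soft spin separates enough to take 1 mL without touching that layer. The force is also gentler than that routinely used to pellet live cultured cells, so damage should be negligible. Everything beneath the banked plasma goes forward, and dilution, inversion and agitation resuspend it.

The buffer then lyses the red cells, while formaldehyde fixes the nucleated cells and makes them less deformable. At more than twice the diameter of the 8 μm pores, the tumour cells stay on the membrane while most white cells pass through, and their fluorescence distinguishes them from the leukocytes that remain. A few may stick to plastic or be missed during scanning, but she can bank the plasma and still expect to recover nearly all of them.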